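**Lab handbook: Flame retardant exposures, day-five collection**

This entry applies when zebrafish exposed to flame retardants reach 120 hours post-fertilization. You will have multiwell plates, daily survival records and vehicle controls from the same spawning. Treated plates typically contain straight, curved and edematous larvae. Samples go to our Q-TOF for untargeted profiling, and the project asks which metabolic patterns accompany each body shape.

1. **Score each larva and freeze it in its own tube.** One animal can match ten for filtered features on a sensitive instrument, whereas a shared tube erases the link between shape and profile.
2. **Confirm coverage on spares before extracting.** Experience elsewhere is mixed. Run one, two and ten larvae, and combine study animals only if singles clearly miss features or needed metabolites.
3. **Select 8–12 per condition, covering all shapes.** Straight larvae may resemble controls despite exposure.
4. **Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge.** This volume can suit a single larva.
5. **Pool surplus controls as a reference at one larva equivalent.** About five aliquots per batch, with blanks and a 50–200% dilution series, let you discard unstable, background and unresponsive signals.
6. **Divide by the batch reference median, then the same-clutch control median.** This reduces run and clutch differences.
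7. **Mark body shapes on the principal component plot.** Inspect later components too, because severe malformations can mask treatment patterns.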